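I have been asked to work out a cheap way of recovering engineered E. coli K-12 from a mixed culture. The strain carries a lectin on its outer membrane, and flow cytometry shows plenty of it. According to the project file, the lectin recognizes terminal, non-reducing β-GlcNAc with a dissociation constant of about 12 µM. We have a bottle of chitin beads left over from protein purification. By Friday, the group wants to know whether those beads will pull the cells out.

I should partially digest the beads with chitinase, wash away the competing sugars this releases, and keep an untreated portion for comparison. Each long chitin chain offers this lectin just one end, possibly buried. Holding a bacterium with such weak bonds takes several reachable ends together, so even abundant display could capture nothing. Internal cuts create more ends.

I will try displaying and non-displaying bacteria on both preparations, choosing the mildest digestion that distinguishes them and leaves the beads whole. The evidence is limited to one lectin on yeast, so this comparison will check whether it carries over.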